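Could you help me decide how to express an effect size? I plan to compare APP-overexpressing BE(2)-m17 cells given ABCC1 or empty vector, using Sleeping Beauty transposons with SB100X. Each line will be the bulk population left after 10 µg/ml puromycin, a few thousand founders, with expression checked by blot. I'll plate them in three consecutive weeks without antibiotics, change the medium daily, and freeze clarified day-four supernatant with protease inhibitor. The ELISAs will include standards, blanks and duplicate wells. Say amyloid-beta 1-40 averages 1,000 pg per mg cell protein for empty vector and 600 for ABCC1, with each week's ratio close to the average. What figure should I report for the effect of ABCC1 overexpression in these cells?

Let's start with 600/1,000 = 0.60 and ask whether anything besides ABCC1 could produce it. Sleeping Beauty could disrupt a gene involved in APP processing, but we have a few thousand founders with different insertions, and the control is transposed too. To lose 40% of the signal, we would need disruptive clones to take over much of one pool, which is unlikely over a few weeks.

Next we look at puromycin. ABCC1 is an efflux pump, so it could slightly alter which cells survive selection. However, both pools carry the resistance gene, we check expression by blot, and the drug is absent during the assay, so a large lingering effect is implausible.

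Then we follow the peptide. Amyloid-beta sticks to plastic, and freezing or protease inhibitor can alter its recovery. With the same medium, tubes and handling, those losses should be roughly proportional and largely cancel in our ratio. Daily medium changes simply mean we measure the final 24 hours of accumulation.

So we report a 40% reduction in extracellular amyloid-beta 1-40 per mg cell protein, or 0.60 times empty vector (600 versus 1,000 pg/mg). We calculate the confidence interval from the three weekly log ratios, describing them as three experiments on one pair of pools.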